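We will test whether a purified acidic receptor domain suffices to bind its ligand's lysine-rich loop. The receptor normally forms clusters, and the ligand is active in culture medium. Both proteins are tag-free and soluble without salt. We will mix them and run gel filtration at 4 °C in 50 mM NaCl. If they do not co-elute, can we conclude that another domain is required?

**Review:** This inference requires the contact to survive its own analysis. Processing removes fragile features, which then seem never to have existed. Warm enzymatic detachment, for instance, lowers a macrophage surface marker's staining, probably by cutting it.

Here salt screens the charges while the column pulls the partners apart, so a sufficient domain could be dismissed.

Such complexes can work in medium, yet hold on a column at 5 mM NaCl and largely dissociate at 10 mM. Those figures rest on one pair, but start there: dialyse, mix and run in 20 mM HEPES, 5 mM NaCl, pH 7.2. Tolerate free ligand sticking to the resin, score co-elution on gels, and confirm by native mass spectrometry near 5 mM ammonium acetate.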